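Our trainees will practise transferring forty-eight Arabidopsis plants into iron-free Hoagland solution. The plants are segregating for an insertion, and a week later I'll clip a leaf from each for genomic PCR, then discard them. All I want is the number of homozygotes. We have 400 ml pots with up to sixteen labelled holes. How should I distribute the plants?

Filling the holes makes many individuals depend on one pool, which can blunt any response that needs its contents. An oxygenase added too liberally to cell extract loses activity, probably because there aren't enough partner proteins to go round. Your plants would be splitting manganese and zinc, which enter through induced iron transporters and probably worsen yellowing, so full pots may well stay greener.

That can mislead you only if your answer depends on the symptoms, and a plant's metal supply can't change whether it inherited an insertion. Generous volumes are needed for strong chlorosis, which you aren't scoring. Use three pots of sixteen, and genotype as usual.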